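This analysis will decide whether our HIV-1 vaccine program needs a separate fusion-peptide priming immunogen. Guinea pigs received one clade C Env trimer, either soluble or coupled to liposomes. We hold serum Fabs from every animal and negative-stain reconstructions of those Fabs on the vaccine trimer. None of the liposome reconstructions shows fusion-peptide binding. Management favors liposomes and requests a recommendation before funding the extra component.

**Primary endpoint.** An animal will count as a responder if fusion-peptide Fabs appear on either the vaccine trimer or a related trimer it never received. Existing maps cannot justify the expense alone, because a matched probe can miss subdominant gp41 antibodies.

**Measurements.** We will select a second stable, native-like clade C trimer that conserves the site and binds the sera in ELISA. Every animal's Fabs will be complexed separately with both trimers, using equal conditions and similar particle counts. We will tabulate epitopes and disassembly, then compare formulations by probe and by each animal's union.

**Decision rule.** If liposome recipients prove positive, the formulation already elicits this response, and we will evaluate strengthening it before funding a new prime. If both probes and epitope-mutant binding assays are negative, we will report it as undetected and recommend testing the prime.

**Limitations.** No general miss rate is established, so we will apply no numerical correction. Repeated vaccine-trimer complexes will help show whether added detections reflect sampling.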